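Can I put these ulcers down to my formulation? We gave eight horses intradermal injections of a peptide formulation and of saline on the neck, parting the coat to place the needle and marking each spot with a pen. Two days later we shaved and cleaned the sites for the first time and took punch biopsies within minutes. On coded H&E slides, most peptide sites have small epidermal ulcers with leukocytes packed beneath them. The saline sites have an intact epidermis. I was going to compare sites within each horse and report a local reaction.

Best answer: Yes, go ahead. Preparation becomes a rival explanation when horse skin is shaved and scrubbed days before biopsy, because that can leave microscopic ulcers and inflammation under a surface that looks normal, at control sites too. Your sites were first shaved and cleaned minutes before sampling, which is too little time for such an infiltrate to gather. The saline sites had the same handling and are intact, so no background ulceration clouds the comparison. Run your paired analysis and report the ulcers as a local reaction to the formulation.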